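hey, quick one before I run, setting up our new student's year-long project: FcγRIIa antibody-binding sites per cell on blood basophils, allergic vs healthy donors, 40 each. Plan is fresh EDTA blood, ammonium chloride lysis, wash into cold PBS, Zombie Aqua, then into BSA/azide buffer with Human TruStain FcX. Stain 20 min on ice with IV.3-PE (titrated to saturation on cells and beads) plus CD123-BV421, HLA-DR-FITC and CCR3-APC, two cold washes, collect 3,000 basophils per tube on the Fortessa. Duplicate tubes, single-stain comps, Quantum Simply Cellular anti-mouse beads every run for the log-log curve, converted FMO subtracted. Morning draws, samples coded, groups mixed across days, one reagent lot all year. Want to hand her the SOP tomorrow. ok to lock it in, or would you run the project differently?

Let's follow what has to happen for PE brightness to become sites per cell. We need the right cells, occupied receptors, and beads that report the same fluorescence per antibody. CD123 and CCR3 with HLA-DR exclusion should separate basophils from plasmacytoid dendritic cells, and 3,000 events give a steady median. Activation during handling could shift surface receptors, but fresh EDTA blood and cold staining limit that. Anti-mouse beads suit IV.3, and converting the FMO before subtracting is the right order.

Next we ask what else our antibody can bind. FcγRIIb is very similar to IIa outside the cell, and counting pushes IV.3 to saturation, where a weaker target has its best chance of being occupied. That makes cross-reaction possible, but principles can't tell us its size. We have experimental evidence, though only a little, that it can be substantial, and that generic Fc block doesn't prevent it. Not every lab finds this, so we need to check it here.

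When would it matter? Platelets lack IIb, and monocytes and neutrophils carry far more IIa than IIb, so their counts should be little affected. Basophils are the reverse, with roughly ten IIb sites for each IIa, so binding a tenth of the IIb would double our answer. Diluting IV.3 would undercount IIa instead.

I'd put unlabelled aglycosylated 2B6, an anti-IIb antibody, in every measurement tube at 10 µg/mL for 15 minutes on ice, leaving it in during staining. Before locking the SOP, we compare a few donors with and without it. Any IV.3 staining of B cells should drop to near background while monocytes hold steady.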